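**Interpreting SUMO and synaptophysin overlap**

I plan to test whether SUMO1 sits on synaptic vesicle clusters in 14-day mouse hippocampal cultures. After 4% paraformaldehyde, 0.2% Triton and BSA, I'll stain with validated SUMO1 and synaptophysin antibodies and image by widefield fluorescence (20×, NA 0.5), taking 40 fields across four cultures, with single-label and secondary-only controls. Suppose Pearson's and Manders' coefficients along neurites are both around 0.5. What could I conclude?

The signal begins as SUMO1, mostly nuclear, with smaller free and conjugated pools in the cytoplasm. Fixation retains most conjugates, while Triton may remove some free protein. That could alter the brightness along neurites, but it is unlikely to decide the result. Validated antibodies then convert the retained protein into fluorescence, and the controls cover bleed-through and secondary binding.

The important loss comes when the light passes through the objective. At NA 0.5, lateral resolution is roughly 0.6 to 0.7 µm, and axial resolution is several micrometres, with out-of-focus light also collected. Camera sampling at 20× may coarsen this further. A vesicle cluster is only a few hundred nanometres to about a micrometre across, and the postsynaptic compartment lies tens of nanometres from its edge. Light from SUMO1 in the cluster, the surrounding axon, the spine, the dendritic shaft or underlying glia therefore lands in largely the same pixels. The blur is as large as the structure being tested.

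Those pixels then become coefficients. Boutons lie along dendrites, and both channels brighten where processes thicken or bundle, which raises Pearson's coefficient without any specific association. Manders' coefficient counts signal falling within the other channel's thresholded area, so diffuse SUMO1 can score highly. These effects could readily produce values around 0.5 on their own, and forty fields would only measure that ambiguous value more precisely.

The supportable conclusion is that the two signals partly overlap along neurites at about the micrometre scale. This neither shows nor excludes SUMO1 on vesicle clusters, and it does not mean that half of the SUMO1 is synaptic. Answering the question requires STED, single-molecule localization or immunogold electron microscopy, with a postsynaptic marker to orient each synapse. For fluorescence, enrichment within clusters should be compared with a cytoplasmic fill and with randomization confined to the neurite.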